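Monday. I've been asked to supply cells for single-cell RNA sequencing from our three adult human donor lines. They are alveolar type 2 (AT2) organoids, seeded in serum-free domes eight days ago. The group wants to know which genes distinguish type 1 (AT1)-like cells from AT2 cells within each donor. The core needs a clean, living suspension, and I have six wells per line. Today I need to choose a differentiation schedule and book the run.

What has to reach the core is intact cells, so bright staining alone can't decide my medium. Pulling Wnt activators and growth factors while inhibiting LATS could leave tight, vacuolated clumps. Forcing those apart might give me few cells and an injury signature.

AGER can be induced without pulling anything. On day ten I'll add 10 µM TRULI, a borrowed starting dose, to the complete expansion medium, CHIR99021 included, and feed every two to three days for a week. Ours contains heregulin-1, as the established version does.

I'll book a late slot, since TrypLE at 37°C could take thirty minutes. I'll pipette and check every four, stop at mostly singles, quench in 10 mL of cold wash medium and spin for five minutes at 400 × g.

Nobody has given me a viability figure for this, so spare domes go first. I'll count live AGER-positive singlets and compare with intact AGER/SFTPC staining to catch losses. Leftover AT2 cells suit our question, but I should annotate most AT1-like cells as probably transitional.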